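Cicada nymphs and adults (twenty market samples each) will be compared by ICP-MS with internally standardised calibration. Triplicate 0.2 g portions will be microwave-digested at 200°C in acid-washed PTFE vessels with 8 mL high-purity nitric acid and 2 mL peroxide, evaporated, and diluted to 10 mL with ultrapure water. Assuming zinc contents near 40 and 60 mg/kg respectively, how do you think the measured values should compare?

Your 0.2 g portions would contain about 8 μg of zinc for nymphs and 12 μg for adults. Nitric acid and peroxide at 200°C will break down that much protein, fat and chitin, releasing the zinc as soluble nitrate. Soil on the nymphs could leave a little silicate residue, but this should retain very little tissue zinc in strong acid. Zinc is also not volatile during ordinary evaporation of a nitric digest. Provided you stop short of baking it dry, the remaining acid will keep it dissolved, giving about 800 and 1,200 μg/L in 10 mL.

Zinc can also enter along the way, since it is a common contaminant and evaporation retains whatever the reagents bring. With high-purity acid and washed PTFE, however, a rough expectation for the procedural blank is 1 to 10 μg/L, around 1% of your signal or less. Erasing the difference would take an extra 400 μg/L, or 4 μg per vessel, in the nymphs alone. That is implausible here, and digestion blanks will show the actual background.

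At the instrument, the digest's salts and residual acid may alter sensitivity, which your internal standard should largely correct. Sulfur-based interferences on zinc-66 should be small beside roughly 1 mg/L of zinc. These solutions are fairly concentrated for ICP-MS, so dilute an aliquot ten- or twentyfold in 2% nitric acid if they exceed your top standard.

I would expect measured values close to 40 mg/kg for nymphs and 60 mg/kg for adults, on the same moisture basis as your assumed contents. Adults should read about 1.5 times as high, and nothing in this preparation is likely to hide or reverse that difference.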